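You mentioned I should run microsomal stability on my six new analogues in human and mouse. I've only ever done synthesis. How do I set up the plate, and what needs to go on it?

Use a 96-well polypropylene plate, with duplicate wells for each compound and species.

- Each 300 µL incubation needs 0.5 mg/mL microsomes (thawed on ice), 1 µM compound and 100 mM phosphate, pH 7.4. Dilute 10 mM DMSO stocks to 100 µM in acetonitrile, then add 3 µL.
- Include verapamil as a positive control, plus each analogue without NADPH to reveal other losses. Give human and mouse their own no-NADPH wells, since those losses can differ between preparations for greasy compounds.
- Warm to 37 °C, then start with fresh NADPH at 1 mM final.
- At 0, 5, 15, 30 and 45 minutes, transfer 40 µL into 120 µL cold acetonitrile containing internal standard.
- Centrifuge and analyse the supernatants by LC-MS/MS.

Plot ln(percent remaining) against time and divide 0.693 by the slope's magnitude for half-life. Rehearse with verapamil first, using a multichannel pipette.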